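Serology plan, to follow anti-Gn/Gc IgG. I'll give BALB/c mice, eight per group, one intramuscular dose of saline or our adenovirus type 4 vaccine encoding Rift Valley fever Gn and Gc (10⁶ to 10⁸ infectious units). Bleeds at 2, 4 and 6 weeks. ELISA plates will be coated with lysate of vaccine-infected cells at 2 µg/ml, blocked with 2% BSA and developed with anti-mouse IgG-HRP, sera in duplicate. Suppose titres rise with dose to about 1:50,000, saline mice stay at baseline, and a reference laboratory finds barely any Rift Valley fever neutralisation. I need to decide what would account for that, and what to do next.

The coating lysate is meant to supply Gn and Gc, but cells infected with the vaccine also contain adenovirus hexon, penton and fibre, usually in much greater amounts than the inserted glycoproteins. The mice were injected with those same highly immunogenic capsid proteins. Anti-mouse IgG-HRP reports any bound IgG, so anti-vector antibody alone could readily produce a dose-dependent titre of 1:50,000. Saline mice have met neither vector nor insert, and their baseline cannot separate the two.

The duller ingredients could add to this. Producer-cell proteins or bovine albumin carried over in the vaccine can raise antibodies that bind the lysate or the BSA block. That contribution should be small with well-purified virus, whereas capsid proteins remain however pure the preparation is.

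Lysis and adsorption to plastic can also unfold Gn and Gc, favouring detection of antibodies that bind without neutralising. Such antibodies may be present, but to explain the titre they would have to outweigh the response to the more abundant capsid antigen. Nothing here suggests that they do.

The likeliest account is that the ELISA mainly measures anti-Ad4 IgG, while the Gn/Gc binding response remains unknown and the neutralising response is poor. The result should not be reported as strong but non-neutralising anti-Gn/Gc antibody. The stored sera should be retested on purified recombinant Gn and Gc made without adenovirus, with a known positive serum and block-only wells. Parallel plates coated with empty-vector-infected and uninfected lysates will locate the signal, and strong binding to the empty-vector lysate, with loss of the original titre after absorption against it, would confirm the explanation. Future immunisations should include a dose-matched empty-vector group. If specific titres prove low, insert integrity and expression need checking. If they prove high, glycoprotein folding and processing become the next question.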